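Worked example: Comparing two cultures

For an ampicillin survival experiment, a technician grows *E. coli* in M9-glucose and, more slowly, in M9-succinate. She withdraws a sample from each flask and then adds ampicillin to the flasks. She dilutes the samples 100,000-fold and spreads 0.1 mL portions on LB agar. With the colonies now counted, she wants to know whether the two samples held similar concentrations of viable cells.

A hasty rejection of these plates would waste sound data. Rich agar can miss survivors whose walls have been damaged by ampicillin, especially those from fast growth in minimal medium. Such samples call for most probable number counts in their own liquid medium. These samples, however, were withdrawn before the drug went in, so the cells have no such injury and ordinary plating is appropriate. Divide each mean colony count by 0.1 mL, multiply by 100,000, and compare the resulting colony-forming units per mL, allowing for variation between replicate plates.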